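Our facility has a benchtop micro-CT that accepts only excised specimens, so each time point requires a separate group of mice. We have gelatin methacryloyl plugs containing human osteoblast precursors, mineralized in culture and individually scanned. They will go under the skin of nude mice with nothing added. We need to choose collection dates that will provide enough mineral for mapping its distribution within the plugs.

Start from a mass balance. Mineral at collection equals starting mineral, plus deposition, minus removal:

M(t) = M(0) + D(t) − L(t).

Choosing a late date assumes that D exceeds L. In culture, the medium supports deposition. Implantation ends that support and exposes the plug to host resorption. Without an osteoinductive factor such as BMP-2, removal can dominate, however large M(0) looks.

CT supplies M as mineralized volume times mean mineral density, using a fixed threshold and a hydroxyapatite phantom. Dividing by each plug's own baseline makes separate animals comparable:

R(t) = M(t)/M(0) = 1 + [D(t) − L(t)]/M(0).

Collection must precede a substantial fall in R. Expect detectable mineral during weeks 1 to 3 and little or none from about week 5. Therefore, collect at weeks 1, 2 and 3.

The balance cannot predict those dates, and the evidence behind them is thin. Check them with small pilot groups collected weekly through week 5, confirming mineral histologically. If later specimens are essential, sustain D by adding BMP-2 at implantation.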